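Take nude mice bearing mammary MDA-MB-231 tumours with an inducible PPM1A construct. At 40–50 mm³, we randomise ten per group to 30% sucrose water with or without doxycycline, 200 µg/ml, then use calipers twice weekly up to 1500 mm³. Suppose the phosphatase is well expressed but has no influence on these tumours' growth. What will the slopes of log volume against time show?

An inducible construct responds to doxycycline through an engineered regulator that is very sensitive to the drug, so tens to hundreds of nanograms per millilitre are usually enough to switch it on. While a tumour grows roughly exponentially, its log volume rises along a straight line whose slope is the growth rate. By randomising established tumours before induction, we compare that rate without any contribution from differences in engraftment.

Only one group drinks doxycycline, so we should consider whether the drug could lower the slope by itself. It can inhibit mitochondrial translation and proliferation, but appreciable slowing generally takes sustained concentrations of several micrograms per millilitre. A mouse drinking roughly 5 ml a day takes in about 1 mg, spread over many hours and cleared fairly quickly. We would estimate plasma levels of a few tenths of a microgram per millilitre, enough for induction but about tenfold short of the inhibitory range. Even if the sweetness doubled intake, we would remain below it. Both groups receive the sucrose, so its calories are shared.

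We therefore expect the same mean slope in both groups, within the scatter between mice. Fitting a slope for each animal will give two overlapping sets of ten values. The curves may flatten somewhat as the tumours become large, but they will do so together, completing the roughly five doublings to 1500 mm³ at about the same time.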